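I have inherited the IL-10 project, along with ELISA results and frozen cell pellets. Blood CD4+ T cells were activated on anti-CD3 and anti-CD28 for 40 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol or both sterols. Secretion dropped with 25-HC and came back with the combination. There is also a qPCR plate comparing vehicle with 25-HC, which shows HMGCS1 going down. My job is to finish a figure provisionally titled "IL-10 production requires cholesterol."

The qPCR plate leaves out the rescued cells. The title assumes that their pathway stayed off, as textbook feedback would predict, but soluble cholesterol given with 25-HC can restore SREBP-2 target expression. The add-back may simply have undone the treatment.

So the pellets come first. I'll measure LDLR, HMGCS1, FDFT1 and DHCR7 in all four conditions. For each gene, I'll subtract the reference Ct from the target Ct to get ΔCt, calculate 2^(−ΔCt) and divide by the same donor's vehicle value.

If expression is still low in the combination, cholesterol probably bypassed the block. If it has rebounded, I can't tell cholesterol supply from resumed synthesis or neutralised 25-HC, and intermediates remain possible. The figure would then say that cholesterol counteracted 25-HC and that IL-10 tracked pathway expression.

Next I need an independent block. I'll titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. A loss of IL-10 that mevalonate reverses would support a need for pathway activity. I wouldn't count on mevalonate to overcome 25-HC, which also represses later enzymes.

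For the side branches, I'll see whether prenyltransferase inhibitors copy the statin, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol reverses it. I don't expect these to explain IL-10, but they need direct tests.

Any mention of depletion has to wait for a cellular cholesterol assay. A statin can lower IL-10 without visibly changing total cholesterol, although the evidence is thin and doesn't cover 25-HC or individual membrane pools. Lipid supply could still contribute, since delipidated serum can lower IL-10 too.

I'll leave flux as a hypothesis unless we do isotope tracing. The reason cholesterol restores these transcripts is unknown, so I'll rerun the four conditions if we change the formulation, cell type or culture time.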